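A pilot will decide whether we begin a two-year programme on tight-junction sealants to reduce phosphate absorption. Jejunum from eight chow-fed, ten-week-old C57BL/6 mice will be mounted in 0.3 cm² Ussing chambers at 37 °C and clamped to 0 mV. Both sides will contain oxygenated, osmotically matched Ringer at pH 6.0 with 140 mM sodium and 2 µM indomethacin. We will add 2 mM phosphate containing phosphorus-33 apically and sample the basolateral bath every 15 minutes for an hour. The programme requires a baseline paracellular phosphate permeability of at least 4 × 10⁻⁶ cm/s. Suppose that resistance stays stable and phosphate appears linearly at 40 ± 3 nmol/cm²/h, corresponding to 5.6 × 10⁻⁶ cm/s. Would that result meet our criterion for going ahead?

The conversion is correct: 40 nmol/cm²/h from 2 mM phosphate gives 5.6 × 10⁻⁶ cm/s. The threshold corresponds to about 29 nmol/cm²/h, comfortably below the result given its stated error. The voltage clamp and matched solutions leave little electrical or osmotic drive, while stable resistance and linear appearance argue against progressive tissue damage.

However, the criterion concerns paracellular permeability, and the tracer reports phosphate arriving by any route. With 140 mM sodium and oxygenated tissue, sodium-coupled uptake can operate, because clamping the epithelium to 0 mV does not remove the gradients across its apical membrane. A steady cellular flux would also be linear and leave resistance stable. If it supplied more than about 11 nmol/cm²/h, or 28% of the total, the junctions would fall short despite an apparently successful pilot.

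There are reasons to expect a smaller share. In adult chow-fed mice, NaPi-IIb is concentrated in the ileum, and 2 mM is well above its typical half-saturation concentration, favouring diffusion. Yet a saturated carrier still contributes, and pH 6.0 cannot be relied on to silence either NaPi-IIb or the PiT carriers. These considerations make a mostly paracellular flux plausible, but they do not establish the required 72%, and two years of work would rest on that fraction.

Direction offers an inexpensive test. At 0 mV, junctional diffusion should give equal permeability both ways, whereas active absorption favours the apical to basolateral direction. This comparison also avoids sodium replacement, which could itself alter the junctions.

The result would therefore not yet meet the criterion. That judgement is firm, although an eventual pass is quite plausible. The pilot should include adjacent, resistance-matched segments with the same labelled 2 mM phosphate added basolaterally, and the programme should proceed if that reverse permeability also clears 4 × 10⁻⁶ cm/s.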